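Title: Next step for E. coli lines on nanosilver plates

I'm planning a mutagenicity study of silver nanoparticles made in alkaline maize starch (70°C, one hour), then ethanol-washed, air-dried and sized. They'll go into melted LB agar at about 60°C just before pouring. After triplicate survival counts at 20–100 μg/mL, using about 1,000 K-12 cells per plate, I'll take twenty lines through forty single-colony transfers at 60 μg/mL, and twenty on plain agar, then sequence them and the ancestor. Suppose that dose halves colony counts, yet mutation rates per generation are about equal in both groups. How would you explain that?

You might suspect that drying or hot agar inactivated the particles, but halved colony counts show that the plates deliver a biologically active dose. Silver can kill by damaging membranes and binding protein thiols, neither of which need leave mutations in survivors.

Sensitivity sets the limit on your claim. Twenty lines, forty transfers and roughly 27 generations per transfer give about 22,000 generations, or roughly 20–25 mutations per group at the usual K-12 rate. That would reveal a severalfold increase but could easily miss a 50% rise.

The explanation is that this dose is toxic without being strongly mutagenic, with any increase probably below about twofold.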